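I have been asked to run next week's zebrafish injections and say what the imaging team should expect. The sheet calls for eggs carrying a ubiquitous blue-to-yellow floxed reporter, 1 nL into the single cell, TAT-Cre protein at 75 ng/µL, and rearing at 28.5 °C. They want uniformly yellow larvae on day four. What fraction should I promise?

That works out at 75 pg, an amount I would use for a transcript, yet this tube holds protein. Transcripts get read again and again, while a protein bolus has no source behind it. That is probably why the two call for such different quantities.

Here it puts me more than tenfold short. I should promise no yellow larvae at all, and they would look perfectly healthy, so we could easily decide that the reporter was broken.

I'll change the sheet to 1 µg/µL, so that 1 nL carries 1 ng. Compromising on 0.5 ng out of caution would buy me mostly mosaics, and survival at 1 ng is about the same as in controls. With that correction, I can tell the team to expect roughly two thirds of carriers to be healthy, evenly yellow and free of blue.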